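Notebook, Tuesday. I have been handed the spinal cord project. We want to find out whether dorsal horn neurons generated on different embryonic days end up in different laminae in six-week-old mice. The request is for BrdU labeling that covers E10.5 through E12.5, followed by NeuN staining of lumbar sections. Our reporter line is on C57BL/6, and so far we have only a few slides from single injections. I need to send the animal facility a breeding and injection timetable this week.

My instinct is to inject every four hours for both days so that nothing slips through S phase. But I need six-week-old animals, which means litters that are born alive and nursed. With EdU at 15 mg/kg in ICR mothers, that spacing costs around 40% of pups at E10.5–E11.5 and nearly all of them at E11.5–E12.5. I cannot assume BrdU is harmless, or that getting through the first day says anything about the second.

So I will settle survival first.

First, I will cross our reporter males to ICR females for their robust mothering, provided a mixed background is acceptable.

Second, I will use separate dams for each 24-hour window.

Third, I will ask to switch to EdU, for which I have starting schedules. The later window gets four intraperitoneal injections of 15 mg/kg, at noon on E11.5, 18:00, midnight, and 06:00, with plug-day noon as E0.5. The earlier window can have six, four hours apart, if I budget for the losses. If we must keep BrdU, its dose and spacing need their own pilot.

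Fourth, I will watch pilot litters through nursing and log every stillbirth and abandonment. I have no firm survival figure even for four injections. If many die, I will drop injections and widen the gaps. Halving each dose is tempting, but it leaves the handling unchanged, and I do not know whether the drug or the stress does the damage.

Fifth, I will compare newborn cords with single-injection controls. The roughly fivefold gain expected in cortical subplate may not carry over.

Finally, I will calculate adult coverage in each lamina as cells positive for both label and NeuN over all NeuN-positive cells, at several lumbar levels. If the two windows add to about 100%, I still cannot claim saturation, because progenitors labeled on the first day can pass label into the second.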